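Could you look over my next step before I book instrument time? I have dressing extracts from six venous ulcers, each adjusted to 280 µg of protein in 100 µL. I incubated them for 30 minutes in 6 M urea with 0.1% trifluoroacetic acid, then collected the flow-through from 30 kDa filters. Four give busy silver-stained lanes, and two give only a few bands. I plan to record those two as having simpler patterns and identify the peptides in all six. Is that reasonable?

Yes, go ahead. Sparse lanes call for re-extraction when samples were filtered in urea alone, which recovers peptides poorly. Yours already contained 0.1% trifluoroacetic acid before the spin, so that concern does not apply, and you can record the two patterns as simpler.

Use the existing filtrates. Add 5 µL of 10% formic acid to 80 µL of each, clean up on StageTips, and analyse them undigested by LC-MS/MS. Search without enzyme specificity at a 1% false discovery rate, and run replicates before concluding that an ulcer lacks a given peptide.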